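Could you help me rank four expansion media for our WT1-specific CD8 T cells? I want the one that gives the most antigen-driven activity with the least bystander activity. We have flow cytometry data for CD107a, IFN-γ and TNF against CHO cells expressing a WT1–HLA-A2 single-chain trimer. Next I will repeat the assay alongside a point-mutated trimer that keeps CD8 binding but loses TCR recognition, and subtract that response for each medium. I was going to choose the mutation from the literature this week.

A hasty ranking could count real antigen recognition as bystander activity and penalise the medium that yields your most sensitive cells. The usual literature choice, K66A, disrupts many A2-restricted TCRs, but hotspots transfer unreliably between peptides, and T cells can respond to a partly impaired ligand. K66A can also lower surface expression even with the peptide tethered. Establish the control before subtracting anything.

1. Change valine 152 to glutamate (V152E) in the WT1 trimer, counting from the start of the mature heavy chain. Keep the cognate peptide, since a nonstimulatory trimer cannot reveal lost recognition.
2. If you can afford other helix substitutions, screen them alongside it by transient transfection. Leave out the CD8-binding knockout D227K/T228A, which looks silent alone but stimulates again when other HLA-A2 on the cell supplies CD8 binding.
3. Coculture with your most responsive T cells for about three hours. Accept a mutant only if CD107a, IFN-γ and TNF all fall to the levels seen with untransfected CHO cells.
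4. Confirm this in stable clones with high HLA-A2 expression matched to wild type. If you check peptide display with a TCR-like antibody, include an irrelevant-peptide trimer to catch cross-reaction at high density.
5. Test CD8 function by putting the mutation in a nonstimulatory trimer and coexpressing it with a little wild-type agonist. It should raise the response above that to the same amount of agonist alone.
6. For each medium and marker, subtract the percentage responding to the validated mutant from the percentage responding to wild type. Rank on that difference, and report the background beside it.

Support for V152E is limited to two specificities in CHO cells and rests on activation rather than binding, so your TCR needs these checks. The substitution may also shift the peptide's conformation. Keep mutant and agonist on separate cells for the ranking, because the mutant can enhance responses to neighbouring agonist.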